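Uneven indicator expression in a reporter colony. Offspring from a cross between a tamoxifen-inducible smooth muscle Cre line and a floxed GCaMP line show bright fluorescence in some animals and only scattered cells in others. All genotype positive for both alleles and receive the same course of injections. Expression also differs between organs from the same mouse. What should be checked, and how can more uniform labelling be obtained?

Incomplete tamoxifen-induced recombination is the best bet, since identical injections can give different exposures and organs differ in Cre expression. Check the following, in order.

- Tamoxifen may have precipitated or leaked. Dissolve it fully at 20 mg/ml in corn oil, protected from light, and give 75 to 100 mg/kg daily for five days at six to eight weeks old. Wait two weeks before imaging.
- Compare brightness with sex, parentage and allele copy number. The common Myh11-CreERT2 transgene is Y-linked, but an X-linked derivative gives mosaic labelling in heterozygous females. Dimness confined to one family suggests transgene silencing, so change breeders.
- Bright animals may have germline recombination. Look for fluorescence outside smooth muscle and in uninjected littermates, and test for the recombined allele by PCR.
- Resting GCaMP is dim, so quiet cells can appear negative. Image under high potassium or ionomycin.

The quickest discriminator is anti-GFP staining with smooth muscle actin in bright and dim animals. Uniform staining points to calcium levels or imaging, whereas patchy staining indicates mosaic expression.

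For patchy animals, try a second course or two to four weeks of tamoxifen chow, monitoring weight. If that fails, change the driver or use a strong CAG-driven Rosa26 reporter such as Ai95. Optimise for the organ you study, because some differences between organs will remain.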